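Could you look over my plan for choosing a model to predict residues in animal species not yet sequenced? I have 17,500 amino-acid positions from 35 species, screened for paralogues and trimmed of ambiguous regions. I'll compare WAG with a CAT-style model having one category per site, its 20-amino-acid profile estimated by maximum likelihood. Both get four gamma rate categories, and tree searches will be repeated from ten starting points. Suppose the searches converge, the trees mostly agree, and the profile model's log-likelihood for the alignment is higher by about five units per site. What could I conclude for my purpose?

The first thing I'd compare is how much you are estimating with how much data you have. Each profile has 19 free frequencies, so 17,500 sites add about 332,500 parameters, fitted to at most 612,500 residues. Each profile rests on just 35 observations, and shared ancestry makes those far from independent. Adding sites doesn't help, because every new site brings its own parameters.

Your gain is about 87,500 log-likelihood units, whereas AIC would charge 332,500, or 19 per site against the five gained. That penalty isn't accurate here, since many estimates will sit at zero, but fitting noise can readily supply a gain of this size. An invariant column alone gains roughly three units just by raising its residue's frequency from about 0.05 to one. Real site preferences will contribute too, but a score on the fitted alignment can't separate the two.

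Those zeros matter directly for your purpose. A typical column might show roughly two to five amino acids, and maximum likelihood will give the others essentially zero frequency. A new species carrying any of them is then declared nearly impossible. If that happens at even 1–3% of sites, as a rough guess, you have about 175–525 severe failures per species, while WAG gives each a modest probability. Converged searches and similar trees offer no protection against this. Proper CAT avoids it by sharing profiles among sites and averaging over their uncertainty.

You could conclude only that the profile model fits these sequences more closely. I expect it to predict new species worse than WAG by log probability, even if its best guess is often right. Hold out whole species or clades, fit the profiles without them, and score their residues conditional on the remaining species, treating placement the same way for each model. Include a shared mixture such as CAT or C60, or profiles smoothed with a prior, since one of those is likeliest to win.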